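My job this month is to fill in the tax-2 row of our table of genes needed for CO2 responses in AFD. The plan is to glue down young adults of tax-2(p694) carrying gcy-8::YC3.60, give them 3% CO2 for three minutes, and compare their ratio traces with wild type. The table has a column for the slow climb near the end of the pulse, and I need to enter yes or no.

These traces come from a promoter mutant that probably retains some function in AFD, read through a sensor whose expression needs tax-2. The climb grows in p694 yet disappears from recordings of the null, ot25, so p694 alone would have me writing "no."

I'll add ot25 and score dip, climb and removal spike separately. Because the null is dim, I'll also record wild type dimmed to its signal, at the same exposure and in the same sessions. I'll enter the null's climb as absent only if that control still shows one.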